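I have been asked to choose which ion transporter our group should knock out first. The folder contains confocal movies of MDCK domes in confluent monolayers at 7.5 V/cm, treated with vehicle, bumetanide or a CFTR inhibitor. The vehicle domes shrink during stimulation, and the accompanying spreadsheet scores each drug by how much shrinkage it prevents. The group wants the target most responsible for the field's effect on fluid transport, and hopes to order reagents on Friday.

I should repeat the comparison with migration stalled, and choose the target by how well its blocker reduces inflation in stationary domes. The field makes the whole sheet crawl, which probably opens dome rims and lets fluid escape. Once crawling stops, domes tend to fill. Our spreadsheet may therefore be scoring a response with the wrong sign, and its winner could just be a drug that slows cells. Tracking the old movies could expose this, but would not recover the missing transport signal.

First I will titrate the PI3K inhibitor LY294002 on flat monolayers at 7.5 V/cm, starting around 25 µM and aiming for zero velocity along the field. Doubling that dose can reverse migration. I will remove silicone stencils because they absorb the drug, preincubate for an hour, and perfuse at the same concentration.

I need field and sham chambers with and without LY294002, plus each blocker under field and sham on the LY294002 background. Each run gets one baseline hour, four stimulation hours and three recovery hours. I will collect 1 µm slices at least every ten minutes, including the neighboring sheet.

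Before seeing volumes, I will set a speed cutoff from sham motion and apply it around every dome in every group. Domes that exceed it get reported separately. Then I will normalize volumes to baseline and check that shrinkage gives way to swelling as local speed falls.

For each treatment, the field effect is the normalized volume of stalled, stimulated domes minus that of matching shams. Provided the effect without blocker is clearly positive, I can score inhibition as 1 − (effect with blocker / effect without blocker).

The ranking will be provisional. Support for this approach comes from one cell line and one inhibitor, which may itself affect transport, so I will check the leading blocker in cysts without LY294002. Friday's order should wait.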